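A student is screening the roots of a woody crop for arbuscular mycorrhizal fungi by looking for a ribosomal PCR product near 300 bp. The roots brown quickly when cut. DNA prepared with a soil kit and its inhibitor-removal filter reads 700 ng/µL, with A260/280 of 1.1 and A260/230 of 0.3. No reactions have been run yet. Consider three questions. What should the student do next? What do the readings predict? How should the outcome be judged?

**What should the student do next?** Run a trial PCR on the existing extract before considering a replacement. The dilution factor is the reading divided by 20, so 700 ng/µL calls for 35-fold dilution. Add 2 µL to a 25 µL reaction and include a no-template control.

**What do the readings predict?** They say little about amplification. Root phenolics can lower both ratios and inflate the apparent concentration without blocking polymerase once diluted, and a short, multicopy target needs little DNA. A band is therefore likely after a kit with inhibitor removal, whereas a CTAB extract with slightly better ratios can fail. Rejecting preps on ratios alone would waste usable DNA.

**How should the outcome be judged?** A distinct band near 300 bp with a blank control makes the extract usable, although confirming identity requires sequencing. An empty lane calls for more and less template, plus a spike of amplifiable DNA to separate inhibition from insufficient target. Support comes from limited work on colonised coffee roots, so other crops need this direct check.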